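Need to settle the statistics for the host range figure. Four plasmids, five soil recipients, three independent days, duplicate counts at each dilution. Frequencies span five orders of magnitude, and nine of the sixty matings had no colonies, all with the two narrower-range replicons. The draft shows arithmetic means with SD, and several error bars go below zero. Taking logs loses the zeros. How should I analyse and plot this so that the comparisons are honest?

Plot every mating on a log axis and analyse the raw counts with a model that accepts zeros. Those nine matings are below detection, so don't drop them or add a pseudocount.

- Sum colonies across duplicates and countable dilutions, along with the equivalent undiluted volume plated. Duplicates are technical replicates, so n is three.
- Fit a negative binomial model (glm.nb or glmmTMB in R) with plasmid, recipient and day as fixed effects. Use the log of recipients plated as the offset, or donors if that's your denominator.
- Test the plasmid by recipient interaction, since that is the host range question. Report planned comparisons as fold differences with 95% intervals and Holm-adjusted p values.
- For any combination with three zeros, ordinary estimates break down, so report an upper bound. The 95% Poisson limit is about three divided by the total recipients plated.

Give each recipient a panel, with three points per plasmid. Draw zeros as open symbols at their own detection limits (the frequency one colony would give), and show geometric means only where all three days were positive.

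If the model won't fit, censored regression on log frequencies is a reasonable fallback, again reporting all-zero combinations separately. In the text, write "no transconjugants detected", since a plasmid may enter a host yet fail to replicate.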